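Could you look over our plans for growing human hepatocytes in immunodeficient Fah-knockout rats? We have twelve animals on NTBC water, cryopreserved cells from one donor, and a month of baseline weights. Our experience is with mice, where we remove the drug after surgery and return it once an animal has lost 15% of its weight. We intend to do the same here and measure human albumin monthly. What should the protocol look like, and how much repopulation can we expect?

Restore NTBC on fixed dates, and lower it between those dates instead of removing it. Weight loss does not reliably track ALT and AST in these rats, so your mouse rule will tend to rescue them too late. Without the drug, rats typically last about ten days, whereas mice last a month or two. Even a continuous 0.2 mg/L kills within weeks, so you must also limit how long each injury lasts.

1. Maintain the rats on 5 mg/L NTBC in drinking water.
2. Two weeks before surgery, give retrorsine at 30 mg/kg intraperitoneally to stop host hepatocytes dividing.
3. One week before surgery, begin **7 days at 0.2 mg/L followed by 4 days at 5 mg/L**.
4. Infuse 2.5 million hepatocytes through the portal vein.
5. Repeat the 11-day cycle to the end, giving staff a dated list of water changes.

Weight loss or clinical signs still justify early rescue or a humane endpoint. Looking healthy never justifies extra low-dose days.

Before committing cells, calibrate in small untransplanted groups. Find a concentration that causes substantial injury while prolonging survival: expect 0.05 mg/L to act like withdrawal and 0.5 mg/L to injure only mildly. Then use survival, enzymes and fibrosis to choose the longest phase tolerated repeatedly. Nine-day phases can kill about half the animals. Check by Ki67 staining that cycling induces host proliferation, at roughly 3% of hepatocytes, and that retrorsine suppresses it.

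Follow serum human albumin, and confirm the human-marker-positive fraction in whole sections from three lobes. Good recipients may approach one-third repopulation at around seven months, while some will plateau low. Do not count on near-complete humanization within six months.

The evidence is limited and does not separate the effect of scheduling from those of dose and retrorsine, which is another reason to run the pilot.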